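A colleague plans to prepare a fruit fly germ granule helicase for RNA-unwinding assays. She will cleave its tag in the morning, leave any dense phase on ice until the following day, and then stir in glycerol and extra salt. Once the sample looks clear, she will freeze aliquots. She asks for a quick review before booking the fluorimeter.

The plan relies on two additives, a long wait and appearance. Among purified yeast proteins, Dhh1 condensates yield to salt or glycerol, but Edc3 and Pat1 resist both under the conditions tried. Arginine dissolves all three, and it takes less at one hour than at 24. Her helicase could behave differently.

She should compare an arginine titration with salt, glycerol and buffer on hour-old aliquots, keeping pH and protein concentration equal. She should then measure soluble protein and unwinding after a spin, with additive-matched, never-condensed controls. She should freeze only active material, choosing the lowest effective arginine dose if her usual additives fail.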